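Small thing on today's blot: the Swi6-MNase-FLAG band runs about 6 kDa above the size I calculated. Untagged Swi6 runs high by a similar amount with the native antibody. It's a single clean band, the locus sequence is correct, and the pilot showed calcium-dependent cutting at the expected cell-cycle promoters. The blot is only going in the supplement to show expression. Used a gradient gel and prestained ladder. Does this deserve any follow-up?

No, this needs no follow-up. Untagged Swi6 runs high by the same amount, so the shift comes from Swi6's own mobility or the ladder rather than from your tag. Prestained markers are only approximate, and a 6 kDa discrepancy is routine for a protein this large. The single band, correct sequence and calcium-dependent cutting at the expected promoters already show that the fusion is intact and working.

Use the blot as it is, with the ladder positions marked and the uncropped image saved. In the legend, give the predicted mass and note that both tagged and untagged Swi6 migrate slightly above their calculated sizes.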